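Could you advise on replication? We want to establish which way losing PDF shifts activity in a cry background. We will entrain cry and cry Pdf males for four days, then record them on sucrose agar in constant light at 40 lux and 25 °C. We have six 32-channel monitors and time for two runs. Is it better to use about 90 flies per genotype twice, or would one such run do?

Before counting flies, notice that every replicate would sit at the same level of something the animals can sense. Replication tells you how precisely you know a difference at that level. If the groups respond unequally to the input, the difference may be quite another elsewhere, and no amount of repetition will hint at it.

Your input is light, which flies without CRY still detect through their visual system. The phase of cry controls hardly changes between 30 and 1,000 lux, but that of cry Pdf flies changes greatly, for reasons that remain unsettled. At 40 lux you would probably obtain a convincing delay of several hours. A brighter incubator could give you an equally convincing advance.

So spend the monitors on brightness. Give each genotype one monitor, about 30 flies, at each of roughly 30, 300 and 1,000 lux, measured at the tubes, with identical entrainment and temperature. Use the second run to repeat the entire series, since runs can differ by two or three hours.

Record nine days for rhythmicity and period, but take each fly's fitted cosine peak on day two, because double-mutant rhythms fade after four or five cycles. Compare circular means at each intensity, and bootstrap flies to test whether the gap changes. Attribute a general direction to PDF loss only if the sign holds throughout.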